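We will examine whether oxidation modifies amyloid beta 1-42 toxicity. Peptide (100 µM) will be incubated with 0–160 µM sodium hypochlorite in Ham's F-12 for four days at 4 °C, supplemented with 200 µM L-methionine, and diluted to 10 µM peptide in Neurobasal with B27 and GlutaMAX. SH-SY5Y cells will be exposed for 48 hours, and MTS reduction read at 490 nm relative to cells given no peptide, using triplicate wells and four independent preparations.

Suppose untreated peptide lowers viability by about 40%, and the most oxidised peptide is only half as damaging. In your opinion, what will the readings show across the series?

The readings are normalised to cells given no peptide, so anything else that accompanies the peptide could be counted as a change in its toxicity. Residual oxidant is the obvious candidate. The tenfold dilution would deliver at most 16 µM hypochlorite if none had reacted, and to hide the expected recovery it would need to lower viability by about 20 percentage points. However, hypochlorite reacts rapidly with the peptide and with components of F-12 and has four days to do so. The 200 µM methionine exceeds even the highest starting dose and also quenches remaining reactive chloramines. Very little oxidant should reach the cells, where B27 supplies further antioxidant protection.

Methionine could conversely be suspected of protecting the cells. It adds only about 20 µM to a medium already containing roughly 200 µM, and the same amount is added across the peptide series. Neither this nor the low micromolar methionine sulfoxide formed is a plausible source of a 20-point change.

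F-12 also competes with the peptide for hypochlorite, since it contains cysteine, other amino acids and pyruvate. The nominal dose therefore overstates the oxidant reaching the peptide, and low doses may do little. This affects the shape of the series, but not its endpoints, given that the most oxidised preparation is half as damaging.

The background-corrected MTS signal should therefore be about 60% of the no-peptide control with untreated peptide and rise to about 80% with peptide treated at 160 µM hypochlorite. Intermediate doses should mostly fall between those values, possibly with little change at the low end, although the exact shape cannot be fixed from the endpoints. The rise can reasonably be read as reduced toxicity of the treated peptide, with some toxicity remaining.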